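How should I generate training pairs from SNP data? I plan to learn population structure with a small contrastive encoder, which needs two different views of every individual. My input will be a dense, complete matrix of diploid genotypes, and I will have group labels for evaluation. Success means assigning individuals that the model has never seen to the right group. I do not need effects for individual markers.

Each entry in your matrix comes from reading two alleles and counting one variant. You can therefore corrupt it by erasing the reading or by flipping one allele. A flip moves either homozygote to 1, and moves 1 to 0 or 2 with equal likelihood.

Erasing is the tempting choice, since it never lies. For dog clades learned from dense panels by a small encoder, though, erasing alone yields around four times the held-out error of flipping, even with very heavy erasure.

Start with flipping as your main augmentation. Give every view its own flip rate and erasure rate, each uniform between nearly zero and 0.99. Unnaturally high flip rates are tolerated. Flip, erase, and then one-hot encode with an extra state for missing. Expect little extra from erasure on complete data.

The advantage isn't established for other populations or encoders, so run each corruption separately and both together, with multiple seeds. Predict held-out labels from the three nearest training individuals. Stay with flipping if it wins by more than the run-to-run spread, and otherwise pick what suits your labels best.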